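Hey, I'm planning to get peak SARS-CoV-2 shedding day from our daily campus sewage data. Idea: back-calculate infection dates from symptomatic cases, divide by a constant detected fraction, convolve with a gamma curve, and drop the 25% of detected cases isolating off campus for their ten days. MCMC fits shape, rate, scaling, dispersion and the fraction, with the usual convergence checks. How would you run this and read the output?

Your timing information comes from the lag between infections and sewage signal, so the question is what could move that lag.

The detected fraction looks worrying because it is poorly known, but dividing by a constant changes only the height of the infection curve, which the scaling absorbs. It affects shape only through isolation. If you detect 20% to 80% of infections, you remove 5% to 20% of shedders during their ten days away. For a shedding curve with a spread of about three days, even the larger correction moves its centre by only a few tenths of a day, roughly. Shifting the peak by days would require removing a much larger share. Expect the fraction and scaling to trade off, with the fraction largely following its prior.

The back-calculation matters more directly. A one-day error in the assumed incubation or reporting delay moves the inferred peak by about a day, whereas campus sewer transit probably takes only hours. That limits precision but doesn't undermine the approach. Use onset dates and deconvolve the incubation distribution, or fit infections as latent values, since subtracting random delays adds blur and artificially narrows the shedding curve.

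I would run it as planned, using flow-normalised loads dated to their collection period, an overdispersed likelihood and an informative prior on the fraction. Sampling scaling divided by fraction as one parameter should help mixing. Start isolation at each case's departure, and include infections from a few weeks before sampling began. For every posterior draw, calculate the peak as (shape − 1)/rate, or zero if shape is at most one, and report the median and credible interval in days since infection. Check that predictions reproduce the rises and falls in sewage, then refit with fractions of 0.2 and 0.8 and incubation shifted by a day. You should get a usable population-average peak that barely moves with the fraction and is uncertain by roughly a day or more, provided the record contains distinct waves.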